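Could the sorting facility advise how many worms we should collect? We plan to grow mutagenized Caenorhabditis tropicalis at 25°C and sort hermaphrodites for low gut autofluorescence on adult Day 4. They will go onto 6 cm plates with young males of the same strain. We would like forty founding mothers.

Your number depends on how many can still reproduce at sorting age. Whenever founders are picked late in life, a head count overstates the breeding population, so forty sorted worms could give you far fewer families.

That yield may be improvable. In C. elegans, a short early exposure to FUdR, despite its use for blocking progeny, can increase offspring from hermaphrodites mated on Day 4. Support is slim and nobody knows why, so your species needs its own test.

Before booking, give wild type 25 µM FUdR for about a day, from late L4 into young adulthood, then move them to seeded, drug-free plates. On Day 4, sort these and untreated controls, and plate each with and without young males. Record viable brood sizes and the fraction breeding. Adopt the pulse if it improves on mating alone, and divide forty by that regimen's breeding fraction to get your minimum collection.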